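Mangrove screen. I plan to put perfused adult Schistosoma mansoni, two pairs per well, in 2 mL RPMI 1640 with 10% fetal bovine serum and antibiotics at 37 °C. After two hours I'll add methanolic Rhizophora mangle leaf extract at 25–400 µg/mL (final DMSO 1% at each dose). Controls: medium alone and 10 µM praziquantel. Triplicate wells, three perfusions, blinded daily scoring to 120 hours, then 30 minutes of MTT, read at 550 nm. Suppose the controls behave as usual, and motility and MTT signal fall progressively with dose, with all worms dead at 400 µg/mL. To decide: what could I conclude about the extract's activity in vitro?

Three things could complicate the link between extract and worm death. The first is the solvent, since neither control is described as containing DMSO. Adult schistosomes generally tolerate 1%, and the concentration is identical at every dose, so it cannot by itself generate a progressive decline. It could contribute a small offset from medium alone, which a matched vehicle well would measure.

The second is exhaustion of the medium. Two millilitres of RPMI hold about 4 mg of glucose. At a rough consumption of a few tenths of a milligram per pair per day, two pairs could use much of that in five days and acidify the well. However, untreated worms face at least the same demand and are stated to behave normally. Ageing medium might increase late sensitivity somewhat, but starvation cannot explain death that tracks dose while controls survive.

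The third is the high tannin content of mangrove leaves. Polyphenols can reduce MTT directly, but that would raise the signal with dose, opposite to the result, and motility provides independent evidence. Tannins also bind protein, but the top dose supplies 0.8 mg of total extract against roughly 7–8 mg of serum protein per well. That is unlikely to strip the medium of protein, and binding is more likely to lower the free concentration of active compounds.

The supported conclusion is that the extract has concentration-dependent schistosomicidal activity against adult S. mansoni in vitro, with complete killing at 400 µg/mL within 120 hours under these conditions. Any LC50 should be reported as a nominal crude-extract concentration, with the exposure time, 10% serum and 1% DMSO stated. The potency is modest beside praziquantel, used here at about 3 µg/mL, and the active constituents, selectivity over host cells and efficacy in vivo remain separate questions.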